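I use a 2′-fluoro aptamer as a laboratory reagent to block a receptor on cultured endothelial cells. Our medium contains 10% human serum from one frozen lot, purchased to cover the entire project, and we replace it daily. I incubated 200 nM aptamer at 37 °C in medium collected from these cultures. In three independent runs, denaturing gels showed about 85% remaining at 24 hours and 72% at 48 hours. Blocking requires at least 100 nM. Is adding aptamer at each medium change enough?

Yes, your data support daily addition. A measurement in one serum can mislead when it is meant to represent other people's blood, because nuclease activity differs widely among human sera. That situation calls for several sera and a clinically validated aptamer for comparison. Your cultures will only encounter the lot you tested, so you can compare the measured decay directly with your requirement.

1. Check the quantification. Subtract the background, make sure the bands are unsaturated, and divide each full-length signal by its time-zero value. Exclude any shortened products.

2. Fit the fraction remaining to exp(−kt). Your 24-hour value gives k = −ln(0.85)/24, or about 0.0068 per hour. This predicts 72% at 48 hours, which agrees with your measurement.

3. Report the half-life as greater than 48 hours. The formula 0.693/k gives roughly 100 hours, but that is an extrapolation because more than half remained when you stopped. Your decision does not need a more exact figure.

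4. Calculate the concentration just before feeding. Multiplying 200 nM by 0.85 gives 170 nM, comfortably above the 100 nM you need. Check that your lowest replicate also clears that level.

5. Confirm function on the cells. Collected medium includes secreted nucleases, but it does not account for cellular uptake. Compare receptor blockade shortly after addition with blockade at 24 hours, including untreated wells and a nonbinding control oligonucleotide.

6. If blockade holds, add 200 nM aptamer with every daily change. Keep the serum in frozen aliquots and thaw them consistently.

In your methods, state the serum lot, its percentage and the temperature, since the result describes those conditions. Additional donors or a drug benchmark would not alter this feeding schedule, so go ahead with the experiments.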